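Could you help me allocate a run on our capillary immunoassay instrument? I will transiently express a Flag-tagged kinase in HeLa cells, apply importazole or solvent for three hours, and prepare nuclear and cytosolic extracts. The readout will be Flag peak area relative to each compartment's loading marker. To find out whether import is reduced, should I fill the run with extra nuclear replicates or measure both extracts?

Measure both. Importazole can shrink both peaks even while hindering import, and extra nuclear replicates cannot separate lower abundance from reduced entry.

Add parallel cultures expressing a non-nuclear Flag protein. Run whole lysates for both constructs too, because labs see differing effects on totals and this control may not mirror your kinase. A rising or divergent kinase total calls for normalizing to that total and confirming by imaging.

If totals decline together, call import impaired only when the kinase's nuclear peak repeatedly shrinks by a larger percentage than its cytosolic peak, without similar nuclear loss in the control.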